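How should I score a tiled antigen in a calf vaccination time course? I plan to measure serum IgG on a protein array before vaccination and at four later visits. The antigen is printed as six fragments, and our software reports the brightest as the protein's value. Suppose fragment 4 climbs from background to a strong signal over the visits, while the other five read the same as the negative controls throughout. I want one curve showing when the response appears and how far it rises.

Keep the software's maximum, and label the curve as the response to fragment 4.

The brightest fragment gives a misleading trend when it stays high and level while dimmer fragments change beneath it. That happens with IgG against pneumococcal ZmpB in heavily colonised infants, though it isn't established for vaccine time courses. In your case, five fragments never leave background. Once the response appears, the brightest fragment is also the only one moving, so there is no second trend for it to cover up.

You can make the curve in four steps.

1. Take the normalised log signal for every fragment in every sample.
2. Plot the six fragments against time for each calf, alongside the negative controls. This documents the pattern you describe and makes a useful supplementary figure.
3. Use the reported maximum at each visit. Before the response appears, another fragment may come top through noise, but that value is still background. Afterwards, the maximum and fragment 4 are the same number.
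4. Plot that score by visit to show when it leaves background, and subtract each calf's prevaccination value to get the size of the rise. State in the legend that the other five fragments showed no detectable response.

Averaging would make your answer worse. When one of k fragments rises by d on the log scale and the rest stay put, their mean rises by only d/k. With six fragments, you would display a sixth of the log increase, and a strong response to one region would look like a feeble response to the whole antigen.

Go ahead with the default score and report it as IgG binding to fragment 4.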